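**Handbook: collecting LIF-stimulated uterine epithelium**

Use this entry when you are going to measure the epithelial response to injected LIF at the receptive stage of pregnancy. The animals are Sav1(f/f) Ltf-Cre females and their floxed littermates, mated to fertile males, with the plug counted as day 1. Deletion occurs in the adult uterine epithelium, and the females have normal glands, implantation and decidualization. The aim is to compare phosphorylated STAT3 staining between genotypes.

1. Schedule both genotypes for day 4. Moving LIF to day 5 is for gland-deficient Sav1(f/f) Pgr-Cre females, whose uteri approach receptivity roughly a day late. These Ltf-Cre females have their glands and implant normally, so the standard timing applies.
2. Inject LIF or vehicle that morning, so that each genotype has its own baseline.
3. Collect all uteri at the same interval after injection, because STAT3 phosphorylation changes quickly.
4. Stain the sections together to keep the signal comparable, and compare the genotypes directly as stage-matched day 4 samples.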